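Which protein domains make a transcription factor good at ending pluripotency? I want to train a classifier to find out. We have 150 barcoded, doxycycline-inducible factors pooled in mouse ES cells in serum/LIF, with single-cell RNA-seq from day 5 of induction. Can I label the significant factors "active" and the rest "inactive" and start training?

Repeat the screen with a harvest about 24 hours after induction, and build your labels from that. Potent factors change the transcriptome within 12–24 hours despite LIF. Their cells then divide more slowly and die more often while undifferentiated neighbors multiply. By day 5, some of your best factors may have too few cells to reach significance, so the classifier would learn their domains as inactive. Count early hits as active even if they vanish later, add slower hits from day 5, and leave factors with too few cells unlabeled.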